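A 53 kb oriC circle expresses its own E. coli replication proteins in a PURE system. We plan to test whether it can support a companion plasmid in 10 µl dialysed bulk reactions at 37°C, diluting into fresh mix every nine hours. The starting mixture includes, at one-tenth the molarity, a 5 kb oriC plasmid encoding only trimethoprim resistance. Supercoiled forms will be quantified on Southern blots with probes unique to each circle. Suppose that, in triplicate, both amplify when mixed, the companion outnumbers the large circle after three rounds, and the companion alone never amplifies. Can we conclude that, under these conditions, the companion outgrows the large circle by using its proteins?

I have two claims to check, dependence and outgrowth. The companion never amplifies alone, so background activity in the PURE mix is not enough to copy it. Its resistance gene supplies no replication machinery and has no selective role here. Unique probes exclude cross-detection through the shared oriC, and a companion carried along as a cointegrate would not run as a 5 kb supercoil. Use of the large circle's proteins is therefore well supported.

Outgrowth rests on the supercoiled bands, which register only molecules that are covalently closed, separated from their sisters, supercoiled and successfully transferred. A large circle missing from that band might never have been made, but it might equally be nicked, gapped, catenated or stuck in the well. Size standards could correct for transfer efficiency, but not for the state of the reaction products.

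But are those unfinished molecules what I need to count? Initiation at oriC requires negative supercoiling, so a nicked or gapped circle is not ready to found the next generation. Completed supercoiled copies are a sensible measure of progeny, and if the small circle finishes them more successfully, that is one way of outgrowing its partner. The claim does not say which step gives it the advantage.

By that measure, it goes from one tenth as abundant to a majority, a gain of more than tenfold, or at least about 2.2-fold per round. Dilution removes the same fraction of each, both amplify, and the result holds in triplicate. That is unsurprising for a circle needing a tenth as much synthesis from shared enzymes.

Could deletion products of the large circle be posing as the companion? They would lack the sequence its probe recognises, so whether they form has no bearing on this result.

I would conclude that, under these conditions and counted as supercoiled copies, the companion outgrows the large circle by using its proteins.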